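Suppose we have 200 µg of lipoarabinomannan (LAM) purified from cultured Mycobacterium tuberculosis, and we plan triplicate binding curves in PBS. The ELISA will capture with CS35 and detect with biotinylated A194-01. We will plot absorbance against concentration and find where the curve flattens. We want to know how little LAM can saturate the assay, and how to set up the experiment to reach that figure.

Begin with what produces color. A LAM molecule must be held by CS35 and also bound by A194-01. The horizontal axis counts all the LAM added, whereas absorbance reflects only what is captured and detected. As a simple model, write the effective concentration as a × c, where c is the carbohydrate concentration and a is its activity in this sandwich. Saturation arrives at some effective level K, so the concentration required is K/a.

Using native LAM accepts a low value of a. Deacylation cuts the saturating concentration about 8- to 10-fold. Between roughly a third and a half of the arabinan termini bear succinate, and if, as seems likely, these and other esters obstruct binding, their removal raises a by freeing epitopes. If loss of the anchor's fatty acids breaks up aggregates, that would raise a too.

Direct coating adds a different requirement, which is that LAM must stick to polystyrene. Deacylation sharply lowers the CS35 signal there, as would follow if the fatty acids provide the grip, which is the natural reading. The procedure must therefore combine base treatment with capture.

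1. To raise a, treat one portion with 0.25 N NaOH, initially for two hours at 37 °C. Neutralize and desalt it, carrying a mock-treated portion alongside.
2. To make c comparable, match the portions by recovered carbohydrate.
3. To provide capture, coat with 10 µg/mL CS35 in PBS overnight at 4 °C, then block in 1% BSA for an hour.
4. Add twofold dilutions from 12.5 ng/mL for 90 minutes at room temperature.
5. With washes in between, add 250 ng/mL biotinylated A194-01, streptavidin-HRP for 25 minutes, and TMB.
6. Should the curves coincide, check recovery and look by HSQC NMR for loss of the acylated arabinose peak near 4.85 ppm (¹H) and 79.2 ppm (¹³C).

A detection limit would need its own measurement. For our question, use deacylated LAM and report where its capture curve flattens.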